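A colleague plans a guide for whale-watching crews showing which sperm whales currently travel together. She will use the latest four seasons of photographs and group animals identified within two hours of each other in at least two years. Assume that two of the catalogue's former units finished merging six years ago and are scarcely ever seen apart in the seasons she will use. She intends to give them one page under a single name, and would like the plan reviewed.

The thing to consider with this rule is that it records encounters and takes no notice of time apart. Two units that are only beginning to merge can satisfy it years before they become nearly inseparable. It can also put two matrilines under one name although they are often seen separately. If she were reconstructing the years of convergence, or testing whether kinship predicts association between units, she would need the old labels and an annual look at who was seen with whom.

Her guide covers a period that begins after the merger was complete. Throughout those seasons the former units are almost always together, and her purpose is simply to describe present travelling companions. A single name therefore conceals no separation that matters to her readers. Crews who meet whales from one of the former units can expect the others to be there too, whereas two pages would suggest a division that no longer holds.

The plan needs no additional analysis. She should apply the usual rule and present these whales as one unit on one page.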